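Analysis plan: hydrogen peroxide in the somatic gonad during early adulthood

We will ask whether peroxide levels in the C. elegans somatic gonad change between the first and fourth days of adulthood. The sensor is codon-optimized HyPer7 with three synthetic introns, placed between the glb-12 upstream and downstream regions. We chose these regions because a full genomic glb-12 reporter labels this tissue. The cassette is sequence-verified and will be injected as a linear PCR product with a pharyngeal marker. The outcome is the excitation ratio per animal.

The injection mix must also supply the native glb-12 introns, because these flanks drive somatic gonad expression only when they are present. The sensor's synthetic introns do not substitute. Without recloning, we will co-inject the cassette at 50 ng/µL with three purified genomic PCR products, covering intron 1, introns 2 and 3, and intron 4, each at 2–6 ng/µL. Since the benefit has not been quantified, we will compare gonadal fluorescence with the genomic reporter and with lines lacking the fragments. Only animals with clear somatic gonad expression will contribute ratios.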